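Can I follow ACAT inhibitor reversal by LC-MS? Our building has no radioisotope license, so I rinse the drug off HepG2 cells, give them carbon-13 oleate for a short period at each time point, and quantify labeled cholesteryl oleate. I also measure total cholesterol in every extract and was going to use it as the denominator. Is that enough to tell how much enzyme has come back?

No, because any detector will see the extra ester made from cholesterol stockpiled beside the inhibited enzyme. Expect readings above vehicle. Your denominator misses this, since total cholesterol may not move.

Break the cells open in buffered 2.5% CHAPS and 1 M KCl, then reconstitute in micelles of 11.1 mM phosphatidylcholine, 9.3 mM taurocholate and 1.8 mM cholesterol, which swamps the stockpile. React with carbon-13 oleoyl-CoA for ten minutes at 37°C, and compare labeled ester per unit protein with same-time controls. Earlier inhibition can remain measurable after reconstitution, but confirm that using cells you never rinsed.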